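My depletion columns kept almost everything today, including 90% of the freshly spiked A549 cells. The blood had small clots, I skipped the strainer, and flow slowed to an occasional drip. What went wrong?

Your columns almost certainly clogged. Clots and fibrin turn the matrix into a filter that traps cells regardless of labelling, and large cells like A549 are easily caught. The slow drip fits that much better than an antibody problem.

For the next run:

1. Start with fresh EDTA blood, inverted eight to ten times immediately after drawing. Replace clotted samples if possible, since clots trap tumour cells before they reach the column.
2. Use cold, degassed, calcium-free PBS with 0.5% BSA and 2 mM EDTA, as bubbles also block columns.
3. Pass the sample through a prewetted 30 to 40 µm strainer just before loading, and rinse the mesh. Make sure the A549s are single cells before spiking.
4. Stay within column capacity, and split heavy samples.

If you still have today's columns, take them off the magnet and plunge buffer through firmly. Strain what comes out and rerun it on a fresh column. If it is stringy, first try DNase I at 100 µg/mL for 15 minutes in EDTA-free buffer containing magnesium. Don't count this run towards your recovery figures.

Next time, count the A549s before and after straining to see where any loss occurs. If flow is normal but they still stick, run bead-treated A549s alone to check for nonspecific binding, then add Fc block and titrate the beads down.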